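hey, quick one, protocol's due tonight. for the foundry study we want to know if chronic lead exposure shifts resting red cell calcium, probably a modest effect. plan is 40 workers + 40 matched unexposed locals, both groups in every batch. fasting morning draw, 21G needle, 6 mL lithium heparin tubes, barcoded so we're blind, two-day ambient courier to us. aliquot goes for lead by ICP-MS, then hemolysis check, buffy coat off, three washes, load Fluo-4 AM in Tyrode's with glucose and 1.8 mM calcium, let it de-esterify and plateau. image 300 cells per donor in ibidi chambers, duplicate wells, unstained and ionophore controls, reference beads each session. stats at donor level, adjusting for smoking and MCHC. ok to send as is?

The final number is Fluo-4 brightness, so it depends both on what happens to calcium before imaging and on what else reaches the dye. Lithium heparin leaves extracellular calcium largely available, and removing the buffy coat limits bright contaminating cells. Hemoglobin absorbs some fluorescence, but the MCHC adjustment and ionophore controls reasonably address that.

Lead is harder to dismiss. Nearly all blood lead sits in red cells, and three washes will leave most of it there. As a rough estimate, 40 micrograms per deciliter of blood means four micromolar in the cells, against tens of nanomolar free calcium. Most is protein-bound, but Fluo-4 binds lead far more tightly than calcium and brightens with it, so the dye could draw lead from those proteins during loading. Workers could then appear to have higher calcium, complete with a convincing relationship to ICP-MS values. Beads, unstained cells and ionophore would not distinguish the two metals.

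Transport also matters. Over two ambient days in heparin, blood cells consume the available glucose, ATP falls, and the calcium pump weakens. Findings on how such storage affects resting calcium differ between labs. Glucose in Tyrode's may restore some function, but a fluorescence plateau does not prove a return to the original resting state. Mixed batches cannot cancel the damage if lead-exposed cells tolerate starvation less well, and a hemolysis check misses cells that are depleted but intact.

The protocol needs two changes before sending. First, add paired wells with TPEN, a membrane-permeant chelator that binds lead strongly and calcium weakly, and base the comparison on those readings, after confirming in lead-loaded control cells that the dose removes the metal signal while sparing calcium responses. Second, replace the ambient shipment with same-day delivery and imaging for both groups. The size of the lead interference is uncertain, but it could plausibly mimic the entire modest effect, and it is quite likely that two days of storage would shift resting calcium.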